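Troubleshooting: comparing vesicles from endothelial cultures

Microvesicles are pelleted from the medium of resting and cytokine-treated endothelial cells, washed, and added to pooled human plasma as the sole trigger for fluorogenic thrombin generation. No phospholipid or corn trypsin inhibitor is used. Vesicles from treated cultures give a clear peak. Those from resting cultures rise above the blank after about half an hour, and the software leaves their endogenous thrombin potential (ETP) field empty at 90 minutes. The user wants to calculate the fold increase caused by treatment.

The empty ETP field is the telling detail, because it suggests that the resting-culture curves never returned to baseline. Without a finished tail, the alpha-2-macroglobulin correction is missing and the peak is overestimated too. Such late curves also repeat poorly, so the denominator of the fold increase is unreliable even though it exceeds the blank.

The likely cause is the plasma's tissue factor pathway inhibitor (TFPI), which restrains factor Xa and early prothrombinase as well as tissue factor–VIIa. Leaving out phospholipid and corn trypsin inhibitor does not release this brake. Block it with antibodies and rerun both groups.

1. Draw the pool into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, and discard the first tube. Background activation from tubes could otherwise show up in the blank once TFPI is blocked.
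2. Spin at 2,000 g for 15 minutes at room temperature, pool, spin again and freeze aliquots at −80°C.
3. Incubate thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Begin at 100 µg/mL and titrate against resting-culture vesicles and blanks.
4. Mix 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Use identically treated plasma in calibrator wells.
5. Continue to omit phospholipid, which masks differences, and corn trypsin inhibitor, which suppresses the vesicles' contact-pathway signal.
6. Warm for 10 minutes, add calcium and fluorogenic substrate, and record for 90 minutes.
7. Proceed only if treated blanks stay flat and resting-culture curves finish. Aim for duplicate peak coefficients of variation of roughly 5–10%, then compare peaks.

Evidence for this approach is limited and comes from blood-derived vesicles, so verify it with your cultures. Tube choice is less firmly supported than blockade, so test any substitute tube with treated blanks. Report the result as vesicle activity with TFPI blocked. It cannot show how TFPI regulates these vesicles.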